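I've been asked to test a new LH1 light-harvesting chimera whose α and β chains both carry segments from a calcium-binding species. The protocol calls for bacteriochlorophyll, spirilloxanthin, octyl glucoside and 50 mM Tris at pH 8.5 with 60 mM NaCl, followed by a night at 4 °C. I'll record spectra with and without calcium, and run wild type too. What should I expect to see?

Only calcium gets varied, while something far more concentrated sits unexamined in every cuvette. Sheer numbers can make a minor interaction decisive, so a supporting ingredient may dictate which states I can observe. I'm reminded of the ion channel whose structure stays plugged even when its ligand is supplied, probably because a stabiliser collects in the detergent and takes the ligand's place.

My unexamined ingredient is NaCl, which brings the ionic strength to about 0.075 M. The channel can't tell me which way salt will act, but I know that a barely stable LH1 chimera can lose calcium-free assembly by 0.06 M. The evidence is narrow and the reason unknown. If mine is similar, I'll see nothing without calcium and a reduced band with it, and be tempted to write "essential". Wild type will look fine regardless, because it tolerates salt.

I'll therefore run the first comparison at no more than about 0.02 M. That means 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, no NaCl and no pH adjustment afterwards. Half the sample gets 5 mM CaCl₂ before chilling. If even a small LH1 band appears in the other half, I'll report calcium's effect as a fold change, with the ionic strength beside it.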